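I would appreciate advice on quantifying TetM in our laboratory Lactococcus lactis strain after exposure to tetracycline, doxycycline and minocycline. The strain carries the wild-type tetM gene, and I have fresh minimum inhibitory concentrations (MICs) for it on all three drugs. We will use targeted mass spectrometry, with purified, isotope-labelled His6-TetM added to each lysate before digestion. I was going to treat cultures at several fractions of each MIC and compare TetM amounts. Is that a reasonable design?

An MIC reflects the protection supplied by the particular protein inside the growing cells. When that protein carries a tag, resistance can fall for one analogue and hold for another. You would then compare parent, tagged and knockout strains on each drug, and take doses from the tagged strain.

Your His6 protein enters the sample only after lysis. It never has to protect a cell, and your MICs belong to the very strain you will treat. Go ahead with your design.

Prepare a broad dilution series below each MIC, include untreated cultures, and harvest independent replicates after the same exposure time. Record growth too, since strong inhibition of translation can limit TetM production.

Add a known amount of standard to equal amounts of lysate protein. Quantify several internal peptides common to both forms of TetM, and confirm that their signals lie within the linear range. Multiply each light-to-heavy ratio by the molar amount of standard added to obtain native TetM. Report that amount per microgram of total protein, along with its change from the untreated control.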